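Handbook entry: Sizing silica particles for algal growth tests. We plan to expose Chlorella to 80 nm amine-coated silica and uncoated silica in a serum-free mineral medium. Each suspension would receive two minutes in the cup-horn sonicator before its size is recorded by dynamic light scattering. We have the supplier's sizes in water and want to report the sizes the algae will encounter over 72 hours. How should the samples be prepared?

Sonicating everything is customary, but it can create clumps. In RPMI 1640 with 5% fetal bovine serum, a cup-horn aggregates Magsphere's roughly 50 nm aminated polystyrene beads, which vortexing leaves mostly single. Whether silica in algal medium follows suit is unsettled. If it does, your sizes would reflect your handling.

1. Divide a fresh suspension of each silica in algal medium, vortexing one half and sonicating the other. Simply dropping sonication could leave existing clumps intact.
2. Measure both immediately, with particle-free medium treated each way to reveal background peaks.
3. Look for one main peak near 80 nm and a polydispersity index (distribution breadth) of about 0.2 or less, which indicate good dispersion. If neither half qualifies, examine the stock, medium and concentration.
4. Confirm mostly single particles by electron microscopy, since scattering resolves pairs poorly. Repeat the scattering at 72 hours to allow for drift.
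5. Keep sonication where it improves dispersion. Where vortexing disperses the silica as well or better, adopt vortexing, because it is gentler.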